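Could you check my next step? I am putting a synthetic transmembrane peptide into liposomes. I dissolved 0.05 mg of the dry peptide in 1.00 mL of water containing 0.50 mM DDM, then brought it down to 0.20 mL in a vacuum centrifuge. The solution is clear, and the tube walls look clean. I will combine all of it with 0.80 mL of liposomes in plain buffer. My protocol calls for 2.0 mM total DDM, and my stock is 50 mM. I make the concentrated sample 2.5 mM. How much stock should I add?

Your 2.5 mM is right, and you need about 31 µL of stock.

Multiplying by the fold concentration becomes unreliable when a sample is concentrated through an ultrafiltration membrane. Detergent can then leave in the filtrate, to an extent that depends on the device and starting concentration, even when its micelles are heavier than the cutoff. You used a vacuum centrifuge, so there was no membrane and no filtrate. Water evaporated, and DDM, which is not volatile, stayed in the tube. An ordinary mass balance is all you need.

1. Work out the amount present. You began with 1.00 mL at 0.50 mM, which is 0.50 µmol. In 0.20 mL, that is 2.5 mM.

2. Treat this as the total. The peptide went in dry, so any DDM now bound to it came from that same 0.50 µmol. Adding a separate allowance would count it twice.

3. Find the mixture volume before the addition. Your 0.20 mL sample and 0.80 mL of liposomes make 1.00 mL, and the liposomes contribute no detergent.

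4. Calculate the addition as stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration). Here that is (2.0 × 1.00 − 0.50) / (50 − 2.0) = 0.031 mL. Subtracting the target in the denominator allows for the volume that the stock itself adds.

5. Combine the liposomes, stock and peptide in the order your protocol specifies. Rinse the peptide tube with a little of the mixture and return the rinse, so that the transfer is complete.

6. Confirm the arithmetic. The stock supplies 1.55 µmol, giving 2.05 µmol in 1.031 mL, or 2.0 mM.

You can then carry on with incubation and detergent removal as usual.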